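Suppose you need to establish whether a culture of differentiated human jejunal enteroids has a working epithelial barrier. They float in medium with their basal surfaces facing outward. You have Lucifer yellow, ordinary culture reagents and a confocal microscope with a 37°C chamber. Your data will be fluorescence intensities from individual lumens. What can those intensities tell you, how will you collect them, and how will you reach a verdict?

**1. Does a fluorescent lumen identify a damaged enteroid?**

It does not do so by itself. Enteroids of this type accumulate Lucifer yellow at 37°C and keep it behind calcium-dependent junctions, so counting fluorescent lumens would classify intact ones as damaged. The route of entry is unsettled. Labs also differ in their results, so you must test how your own culture behaves.

**2. What procedure distinguishes a working barrier from a broken one?**

Test whether the dye stays inside until you open the junctions.

First, verify orientation with actin or ZO-1 staining of a fixed sample. Leave out small, round, thin-walled, stem-like enteroids, which are reported to lack a proper barrier. Shake the live culture gently in DMEM F12 with 100 µM Lucifer yellow for 30 minutes at 37°C.

Next, wash three times in dye-free medium containing calcium, since leftover dye could keep entering and mask a leak. Record the fraction of bright lumens. Follow these at 37°C, measuring each against nearby background at 30, 60 and 90 minutes after dye addition.

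Most importantly, give a parallel loaded sample 2 mM EDTA for 30 minutes and compare it with the untreated one. If many lumens are dark, also keep a separate sample in dye and image it before and after EDTA.

**3. How do you interpret the outcome?**

A signal that persists untreated and drops with EDTA shows a working barrier, although mild damage may escape detection. Fading without EDTA suggests leakage or bleaching. This verdict applies only to the bright enteroids, because a dark one may have never loaded or may have emptied during washing.

Choose the readout from the response to EDTA. If the enteroids stay dark in dye and fill only after EDTA, score exclusion. If they load and hold dye until EDTA releases it, score retention after washing.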